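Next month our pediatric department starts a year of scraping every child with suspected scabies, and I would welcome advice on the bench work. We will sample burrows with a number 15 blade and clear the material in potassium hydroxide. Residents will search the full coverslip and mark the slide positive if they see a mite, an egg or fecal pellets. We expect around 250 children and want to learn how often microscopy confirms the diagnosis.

A quick tally under that rule could label children negative whose slides contain only severed mite parts or hatched shells. Searching the full coverslip will not help if residents take these for debris. You might lose as many as one positive in three, but that estimate is weakly supported, so measure your own loss.

1. Give the form five separate entries: mites, complete eggs, pellet piles, mite fragments and eggshell fragments.
2. Teach the last two from photographs. Mite fragments include mouthpart pieces, isolated legs and bits of body, sometimes showing only spines or a bristle. Shell fragments include joined halves forming a V, single halves, slivers and scraps.
3. Read at 100×. Photograph slivers and scraps for a second opinion before discarding slides, and require two experienced readers to agree on pellet-only positives.
4. Report slides with any accepted finding divided by all slides read, alongside the rate under your original rule.
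5. Recalculate without positives supported only by slivers or scraps, since these may be artefacts.

Remind clinicians that a child with a wholly negative slide may still have scabies.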